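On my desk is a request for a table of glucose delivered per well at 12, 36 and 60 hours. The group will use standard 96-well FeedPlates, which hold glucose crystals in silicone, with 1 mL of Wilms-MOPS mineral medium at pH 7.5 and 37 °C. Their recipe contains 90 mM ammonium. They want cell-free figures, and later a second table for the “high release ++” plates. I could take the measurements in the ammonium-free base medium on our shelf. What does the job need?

A table made from that base medium would be about twice too high. In standard plates holding cell-free Wilms-MOPS at this pH and temperature, ammonium roughly halves measurable glucose delivery. The drop levels off above about 20 mM, so our recipe gets all of it. I need the complete medium.

First, I will fill wells with 1 mL each, including 0.2 g/L sodium azide to prevent growth. Azide is toxic, so I will collect the waste separately.

Next, I will weigh the plates and shake them at 37 °C. At 6, 12, 24, 36 and 60 hours, I will reweigh to estimate evaporation and assay three previously unsampled wells. Concentration times remaining volume gives the glucose mass.

Then I will fit m = v × t + m0, where m is milligrams per well, v is the rate, t is hours and m0 is the initial burst. Standard plates saturate in ammonium media, so both my fit and my predictions must stay below 13 mg.

If the group alters several conditions in this medium, I can estimate standard-plate delivery as m = 0.0933 × Π(v_i/0.0933) × t + 0.901. Here Π multiplies the ratios, and each v_i is a rate in mg/h measured with one factor changed from 105 mM ammonium, pH 7.5, 37 °C and 582 mOsmol/L. Errors average under 10%, though an acidic, ammonium-free version needs direct measurement.

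None of those corrections belongs in the second table, and neither does the 0.901 mg intercept. High release ++ silicone has a larger burst and barely responds to ammonium, pH or osmolality in Wilms-MOPS.

Whether cells consume exactly these amounts is unsettled, so I will head the column “cell-free delivery”. I will make up complete medium tomorrow and run one time course for each plate type.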